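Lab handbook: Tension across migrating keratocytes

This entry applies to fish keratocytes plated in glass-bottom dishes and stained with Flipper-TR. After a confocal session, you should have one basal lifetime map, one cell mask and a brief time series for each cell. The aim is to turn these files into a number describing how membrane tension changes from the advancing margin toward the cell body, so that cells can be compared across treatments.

1. **Label advancing and retracting sectors from the time series.** The gradient follows travel, and a keratocyte usually travels perpendicular to its long axis.

2. **Build a profile for each sector.** Average lifetime every 0.5 µm by distance d from the nearest edge. Shape identifies the protrusion signal, which is a nearly straight decline over 10 µm or more.

3. **Find where the pooled rear profile levels out, and remove that width from the front too.** Start with 2–3 µm. This step matters most. On glass, the outermost 1–2 µm reads high whether or not the edge advances, probably because those pixels include unattached membrane, whose lifetime is about 0.25 ns longer. Since the real gradient spans only about 0.2 ns, simply subtracting interior from edge can add an error as large as the signal.

4. **Fit τ(d) = a − G·d to each front.** Go from the cutoff to 10–12 µm, or less if pooled profiles flatten earlier. Hold the window fixed across treatments so that the fits are comparable.

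5. **Record G in ns/µm.** Steady migration gives around 0.01–0.02. We compare slopes because absolute lifetimes depend on cell type.

6. **Test the window, since it is an unbenchmarked rule of thumb.** The rear should have almost no slope within it, and trimming another 1 µm should leave G nearly unchanged.

7. **Run an actin arrest control.** Use 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. The long slope needs actin dynamics and should vanish, while the high border should stay.

8. **For front–rear asymmetry, subtract the means of matched regions 10 µm deep.** Both contain the border, so it roughly cancels.

Treat the values as approximate, because upper and lower membranes may both contribute well inside a thin lamellipodium.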